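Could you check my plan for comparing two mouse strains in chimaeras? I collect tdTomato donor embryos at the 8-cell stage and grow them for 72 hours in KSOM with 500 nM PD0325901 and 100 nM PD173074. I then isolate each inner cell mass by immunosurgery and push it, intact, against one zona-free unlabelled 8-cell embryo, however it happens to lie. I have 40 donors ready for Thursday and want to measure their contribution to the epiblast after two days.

Go ahead and pair them as they lie. The side that touches the host matters when a late inner cell mass (ICM) carries a sorted layer of primitive endoderm. If that layer faces outward, it stays on the surface where trophectoderm belongs, so it has to be turned towards the blastomeres. Your donors have grown in MEK and FGF receptor inhibitors since the 8-cell stage, which prevents primitive endoderm from forming. Their ICMs consist of epiblast and have no endoderm face to position.

1. Move each ICM and its host into M2 containing 300 µg/ml phytohaemagglutinin.
2. Nudge them together until they adhere.
3. Rinse in M2 and culture each pair in inhibitor-free KSOM under oil for 48 hours.
4. Stain for CDX2 and for epiblast and endoderm markers, then count the fraction of epiblast cells carrying tdTomato.

Expect normal blastocysts in which the host supplies the trophectoderm and primitive endoderm. Development to term is untested for this preparation, so run a pilot transfer if you later want pups.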